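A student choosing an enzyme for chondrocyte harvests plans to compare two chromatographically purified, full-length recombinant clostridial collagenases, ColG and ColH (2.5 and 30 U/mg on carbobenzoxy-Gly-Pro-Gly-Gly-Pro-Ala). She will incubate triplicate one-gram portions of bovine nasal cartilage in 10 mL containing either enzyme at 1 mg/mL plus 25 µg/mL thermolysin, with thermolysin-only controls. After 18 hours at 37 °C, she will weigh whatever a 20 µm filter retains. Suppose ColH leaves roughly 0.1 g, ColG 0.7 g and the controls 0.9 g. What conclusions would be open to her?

Cartilage is held together by a type II collagen network packed with proteoglycan. Thermolysin attacks the noncollagenous protein but does little to intact triple helix, so dissolving the tissue depends on the collagenase. The filter passes freed cells and soluble material while retaining undigested pieces, making residue weight a practical measure of digestion.

The peptide assay does not measure cleavage of native collagen, so could the ColG simply be a poor preparation? Its twelvefold lower figure is no sign of that, because class I enzymes such as ColG are naturally much less active on small peptides than class II enzymes such as ColH. The usual way to retain peptide activity while losing activity on fibrils is to lose the collagen-binding domains, and this enzyme is purified and full length. It is also supplied generously, at 10 mg per gram of tissue for 18 hours. A defective preparation is therefore an unlikely explanation.

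Provided the triplicates agree, she can conclude that ColH digests bovine nasal cartilage much more effectively than ColG at equal mass concentration under these conditions. Thermolysin alone removes about 0.1 g. Adding ColG removes roughly another 0.2 g, whereas adding ColH removes another 0.8 g, about four times as much, although these endpoint weights are not a ratio of reaction rates. ColH with thermolysin is the combination to take forward to her harvests, where she can count the viable chondrocytes it releases.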